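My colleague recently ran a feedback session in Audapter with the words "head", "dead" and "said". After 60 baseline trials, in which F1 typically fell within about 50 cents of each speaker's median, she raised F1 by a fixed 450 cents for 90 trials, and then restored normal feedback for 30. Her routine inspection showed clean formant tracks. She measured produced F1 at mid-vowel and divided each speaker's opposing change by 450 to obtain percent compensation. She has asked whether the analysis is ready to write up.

The shift is a fixed 450 cents, about nine times the size of these speakers' ordinary deviations. That makes the programmed value a reasonable denominator, and her analysis can go ahead.

A setting becomes misleading when the software is asked to shrink natural variability toward a median. The intended remainder is then tiny or zero, so small errors in formant estimation and filtering can make up much of what is heard. In those designs the gain has to be chosen from re-measured headphone audio. Here nothing is being cancelled, and errors of that size are minor beside the displacement. She has no reason to discount the shift or to calibrate a ratio of heard to produced variability.

I would finish the work in the usual order.

1. Remove mispronunciations and unusable recordings by the same criteria in every phase.
2. Average produced F1 over a consistent window, such as 40–60% of the vowel.
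3. Convert to cents with 1200 × log2(F1 / baseline median), separately for each speaker and word.
4. Take each speaker's mean over a predefined late part of the shifted phase, such as its last 15 trials, and subtract the baseline mean in cents.
5. Calculate percent compensation as −100 × change / 450, so that lowering F1 counts as positive.
6. Report the group mean and its confidence interval, with speakers as the unit of analysis, and show the individual values.
7. Plot the time course through the final 30 trials to show any aftereffect and its decay.

The methods section should give the size and direction of the shift, the measurement window and the number of discarded trials. Her inspection of the tracks is the ordinary quality check for this design. She can describe the result as compensation for a 450-cent increase in F1.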